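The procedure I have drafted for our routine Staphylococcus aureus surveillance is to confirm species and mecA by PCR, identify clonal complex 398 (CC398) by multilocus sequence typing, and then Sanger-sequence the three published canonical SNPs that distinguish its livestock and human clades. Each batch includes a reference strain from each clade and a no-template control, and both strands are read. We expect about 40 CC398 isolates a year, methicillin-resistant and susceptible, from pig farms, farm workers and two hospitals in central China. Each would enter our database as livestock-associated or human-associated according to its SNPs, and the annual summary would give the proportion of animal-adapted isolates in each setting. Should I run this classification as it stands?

For this procedure to deliver the intended summary, the isolates must be correctly identified, the bases correctly read, and each clade must correspond to adaptation to a particular host.

The first two requirements are well covered. PCR and sequence typing establish species and clonal complex, while reference strains, a no-template control and reads from both strands make miscalls unlikely. Forty isolates divided among several settings will give imprecise proportions, but that limits comparisons without invalidating the classification.

The third requirement rests on the names of the clades. Canonical SNPs record descent, whereas host adaptation in CC398 depends substantially on mobile elements. Human-adapted strains typically carry a prophage bearing the immune evasion gene scn, while livestock strains have typically lost it and carry tet(M), which is favoured by tetracycline use on farms. These elements can be gained or lost without any change at the three SNPs. A human-clade lineage that had settled in pigs would still be entered as human-associated, and a livestock-clade lineage that had regained the prophage and spread among patients would still count as animal-adapted.

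Could such exceptions be rare enough to ignore? Nothing stated establishes that for central China, and sampling farms, workers and hospitals deliberately includes the places where host switches would appear. A single locally successful lineage could distort the result for an entire setting. The reference strains would not reveal this, since the SNP calls would be correct, and mecA cannot settle it, because resistant and susceptible isolates occur in both clades.

I would therefore amend the classification before adopting it. Keep the SNP assay, but record its result as phylogenetic clade, and add PCR for scn and tet(M) to every CC398 isolate, a small task at this volume. The annual summary should give clade and marker profile by setting, describing livestock-clade, scn-negative, tet(M)-positive isolates as consistent with livestock adaptation and listing discordant isolates separately as unresolved.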